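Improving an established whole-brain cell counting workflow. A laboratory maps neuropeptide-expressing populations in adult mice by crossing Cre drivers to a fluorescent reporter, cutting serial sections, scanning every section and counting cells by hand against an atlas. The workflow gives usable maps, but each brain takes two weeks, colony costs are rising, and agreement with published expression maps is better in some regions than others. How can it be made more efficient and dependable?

I would first check what the reporter is labeling, then automate registration and counting. A Cre reporter cross permanently marks cells that expressed the gene at any time, so developmental expression is the leading explanation for regional disagreement with adult maps. Faster counting would preserve that error.

- Validate the labeling. In about three adults, run RNAscope or HCR for the peptide transcript in two regions that agree and two that do not. Many reporter-positive cells without transcript suggest past or ectopic Cre expression, while the reverse suggests incomplete recombination. Good overlap points toward atlas alignment or differences in sex, age or physiological state.
- Match the label to the question. For adult expression, give Cre mice a Cre-dependent nuclear reporter in AAV-PHP.eB, typically 1 to 3 × 10^11 vg intravenously, and wait three to four weeks. This eliminates the reporter cross, but coverage varies by region and strain, so validate it too. It works well in C57BL/6 and poorly in BALB/c. For a few regions or many peptides, in situ hybridization in wild-type mice is often better.
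- Sample fewer sections. Every third or fourth 40 to 50 µm section, from a random start, usually suffices, with denser sampling for small nuclei. Subsample your existing counts to see how much precision you would lose.
- Automate the analysis. Register with ABBA and detect cells in QuPath, adding Cellpose for crowded regions. Your hand-counted brains provide a benchmark: aim for agreement within about 10% on brains not used for tuning, and inspect every alignment. Expect a few days per brain once established.
- Trim the colony. Cryopreserve idle drivers, and genotype for germline recombination in any crosses you retain.

Clearing and light-sheet imaging become attractive if you process dozens of brains a year and have a core facility. Otherwise, keep sectioning and pilot these changes on one driver before converting the rest.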